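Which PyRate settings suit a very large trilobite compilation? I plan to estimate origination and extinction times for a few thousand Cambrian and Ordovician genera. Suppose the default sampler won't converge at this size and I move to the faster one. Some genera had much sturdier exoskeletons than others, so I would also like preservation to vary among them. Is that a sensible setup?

Best answer: On some large fossil datasets, PyRate's Gibbs sampler with Gamma preservation heterogeneity (-mG) holds steady for many iterations and then jumps. This happens in version 3 with brachiopod and bivalve genera, possibly because the richer model mixes slowly. It is unconfirmed for trilobites, but don't count on their being exempt.

Start with Gibbs sampling and omit -mG. In those two groups, this gives preservation rates and origination and extinction times almost identical to the default Metropolis-Hastings estimates.

Make ten age-randomised replicates and select the preservation model with -PPmodeltest, adding -pP 1.5 0 if it picks the time-variable Poisson model. Run 10 million iterations, discard 10%, and extend until effective sample sizes exceed 200.

Before pooling, read each entire trace and overlay the replicates' preservation rates bin by bin. If they differ greatly, rerun the most different pair with new seeds and unchanged ages. Disagreement on identical ages means the chains haven't converged.

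Pool the runs once they pass, and say in your paper that the model ignores preservation differences among genera.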